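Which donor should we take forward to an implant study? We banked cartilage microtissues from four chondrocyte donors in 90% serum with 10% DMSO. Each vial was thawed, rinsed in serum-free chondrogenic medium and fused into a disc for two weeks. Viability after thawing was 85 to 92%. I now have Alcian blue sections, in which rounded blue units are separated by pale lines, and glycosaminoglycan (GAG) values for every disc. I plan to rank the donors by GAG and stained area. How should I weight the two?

Sections like these can arise when thawed microtissues lose DMSO and protein in the same rinse. Their outermost cells die, presumably from the sudden fall in oncotic pressure, the osmotic pressure due to proteins. Those surfaces then become the joints, where dead cells apparently remain trapped and GAG-poor seams persist. Your ranking could therefore reflect thaw damage as well as donor quality, and no weighting will separate them.

Your viability figures do not exclude this. At uniform cell density, an outer shell of thickness t on a sphere of radius R holds a fraction 1 − (1 − t/R)³ of the cells. A 500 µm microtissue with its outer 10 µm entirely dead is still 88% viable.

Before ranking, thaw new vials at 37 °C and use warm solutions:

1. Wash each 1 mL vial's contents in 10 mL of DMSO-free medium with 90% serum. This matters most, because it removes DMSO while protein stays high.
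2. Soak for five minutes in 50% serum.
3. Soak for five minutes in 10% serum.
4. Wash and resuspend in serum-free chondrogenic medium.

Fuse at 2% oxygen, because 20% also gives pale joints. If you have the choice, use microtissues cultured for five days, which fuse better than those cultured for ten.

The evidence is limited and in vitro, and the mechanism is unproven, since extra washes also alter DMSO removal. Measure the effect in a pilot with stepwise-washed, directly rinsed and never-frozen microtissues, matched for donor, age and oxygen. Locate dead cells by confocal live/dead imaging, including an ethanol-killed control. Do not rely on resazurin alone, as its signal can drop after thawing even when cells survive. After fourteen days of fusion, examine the joints and measure the Alcian blue-positive area fraction.

Then rank your donors on the new discs, reporting GAG and stained area separately.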